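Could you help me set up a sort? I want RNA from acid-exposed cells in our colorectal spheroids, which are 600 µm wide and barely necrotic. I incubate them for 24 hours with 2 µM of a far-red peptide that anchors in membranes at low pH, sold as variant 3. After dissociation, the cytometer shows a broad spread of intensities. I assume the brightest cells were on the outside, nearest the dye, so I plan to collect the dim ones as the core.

That gate would probably discard the cells you want. With a day's exposure to pH-low insertion peptide (pHLIP), retention in acid outweighs restricted access. Core cells should be brightest by far, surface cells moderately labeled through adsorption, and cells from roughly 50-100 µm deep dim.

First, repeat your incubation with both pHLIP and non-inserting K-pHLIP on a different dye. The control identifies surface cells after their position is lost.

Next, reserve a few spheroids, wash them, fix in 4% paraformaldehyde, and cut 5 µm equatorial cryosections. Confirm that only pHLIP lights up the center, because this distribution is documented in just one colorectal line. If the center is faint, vary labeling time and diameter to tell inadequate delivery from insufficient acidity.

Wash and dissociate the rest, and compensate for spectral overlap using single-color samples. Collect pHLIP-positive, control-negative cells as the acid-exposed fraction, with pHLIP-negative cells for comparison. Exclude double-positive cells, which probably came from the rim.

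Finally, look for enriched oxidative phosphorylation and fatty acid metabolism transcripts as indirect support for your assignment.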